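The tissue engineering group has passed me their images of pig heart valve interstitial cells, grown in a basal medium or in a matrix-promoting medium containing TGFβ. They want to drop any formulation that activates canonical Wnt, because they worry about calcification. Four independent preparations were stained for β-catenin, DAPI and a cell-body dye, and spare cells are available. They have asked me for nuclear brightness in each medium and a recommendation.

Nuclear brightness could make them discard a good medium. These cells resemble fibroblasts, in which TGFβ can build up β-catenin in every compartment with no Wnt transcription to follow. I would see bright nuclei either way. What I need to know is whether the nucleus is enriched relative to the cytoplasm of the same cell.

I'll start by asking for a run of both media with the proper controls: vehicle, secondary-only wells, and APC knockdown beside non-targeting siRNA. Since true activation raises cytoplasmic protein as well, I need the knockdown to show me how large a real shift looks.

Next I'll draw nuclear masks from DAPI and cell masks from the body dye, treating the difference as cytoplasm. I'll take the mean β-catenin signal in each, and get a background for each from the secondary-only cells. Then, one cell at a time, I'll compute:

ratio = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)

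Leftover background would drag the dimmer cells towards one and distort the comparison, so I can't skip that correction.

I'll reduce each preparation to one median per medium, compare the media in pairs, and plot both compartment intensities next to the ratios. If one medium flattens the cells, I'll see whether a perinuclear ring gives the same answer.

Brighter nuclei with a higher ratio would point to activation. Brighter cells with a steady or slightly lower ratio would mean accumulation without nuclear enrichment. Staining for "active" β-catenin or LEF1 wouldn't decide it, as TGFβ can raise those regardless.

The evidence behind this is mostly from one human fibroblast line, and results elsewhere are inconsistent. Valve cells may truly activate Wnt, and I could miss a weak or brief response. My recommendation will wait for AXIN2 measurements with serum matched between the media.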